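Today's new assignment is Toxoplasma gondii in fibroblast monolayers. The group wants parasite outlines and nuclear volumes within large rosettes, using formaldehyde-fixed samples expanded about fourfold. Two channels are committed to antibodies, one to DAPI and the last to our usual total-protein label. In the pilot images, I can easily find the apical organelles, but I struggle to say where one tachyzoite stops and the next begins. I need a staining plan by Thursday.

A membrane dye would cost me an antibody, and turning up the laser would only brighten the same organelles. The thing to change is the counterstain's diluent. In Plasmodium blood stages, DyLight 488 NHS ester favours dense protein when made up in PBS alone, but draws host, parasite and nuclear boundaries when the solution contains 3% BSA. That rests on little evidence and has no known mechanism, so I cannot assume it carries over to Toxoplasma.

I will cut one blocked, primary-labelled gel in two. Both halves get 10 µg/mL ester, secondaries and DAPI for 2.5 hours at room temperature, protected from light. Only one gets 3% BSA in that mixture, which is where it must be to have its effect. After washing and re-expansion, I will judge single slices by edge contrast, whichever half is brighter.

If nuclear rims appear, I will subtract the ester image from DAPI and make automatically thresholded surfaces, checking for merges, splits and hollowed interiors. Automating the whole-parasite outlines would need another validation.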